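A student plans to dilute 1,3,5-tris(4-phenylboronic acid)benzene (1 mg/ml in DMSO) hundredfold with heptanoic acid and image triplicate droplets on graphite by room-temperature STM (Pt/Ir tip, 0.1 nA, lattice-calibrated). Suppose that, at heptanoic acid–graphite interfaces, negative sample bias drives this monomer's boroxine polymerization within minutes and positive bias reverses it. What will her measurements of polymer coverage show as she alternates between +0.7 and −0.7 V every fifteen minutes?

I'll start with what is in the droplet. A hundredfold dilution gives 10 µg/ml of monomer, roughly 23 µM, in 1% DMSO, roughly 0.14 M. That is thousands of DMSO molecules per monomer, so I can't dismiss it merely as a trace. DMSO accepts hydrogen bonds from boronic acids and attracts water, which could alter adsorption or the condensation equilibrium.

But could it create or abolish the switching? Its amount is the same at both polarities, so it cannot independently produce a response that reverses every fifteen minutes. To prevent switching, it would have to keep the monomer off the surface or hold the equilibrium entirely on one side. A small, polar molecule competes poorly with this large aromatic one for graphite, and heptanoic acid, in roughly fiftyfold excess over DMSO, will take up much of its hydrogen-bonding capacity. A shift in rate or plateau coverage is much likelier than loss of the response.

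I also need to consider where she measures. The strong field is concentrated near the tip, so moving to a distant area could reveal molecules that have not experienced the same bias history. Following one region avoids that, and conversion within minutes fits comfortably inside each fifteen-minute interval.

Given the stated mechanism, I expect polymer coverage in the scanned area to rise during each period at −0.7 V sample bias, as boroxine honeycomb domains nucleate and grow, and to fall at +0.7 V, as the hydrogen-bonded monomer assembly returns. Her trace should oscillate with a thirty-minute period, lagging each reversal by minutes and probably approaching a plateau before the next. Coverage needn't reach exactly zero or 100%, and the two directions may have different rates, but all three droplets should show the same reversible dependence on polarity.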